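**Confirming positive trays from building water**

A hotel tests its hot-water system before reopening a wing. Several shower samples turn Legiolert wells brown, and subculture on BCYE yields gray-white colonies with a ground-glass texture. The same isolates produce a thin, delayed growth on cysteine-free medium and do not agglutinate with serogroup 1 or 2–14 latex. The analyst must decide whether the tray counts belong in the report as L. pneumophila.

Such isolates should be recorded as presumptive L. pneumophila until identified to species. Cysteine dependence and latex agglutination appear to be independent safeguards, yet some environmental L. pneumophila fail both, and their weak growth can continue on fresh cysteine-free agar. This behavior is known from groundwater. Its occurrence in building systems is uncertain and must be checked by identifying the isolates in hand.

Pellet 1 mL of well fluid for two minutes at 13,000 × g, take it up in 200 µL of water, and hold it at 95°C for ten minutes. Test 1 µL in a 10 µL mip qPCR. Alternatively, analyze a colony by MALDI-MS in duplicate, accepting an identification when at least one score exceeds 2.00. An unidentified spectrum is inconclusive.

Either method confirms the species, although agreement should be sought above an action level. A false positive is declared only after other positive wells and dilution trays also fail. If the governing method requires cysteine dependence, that result is reported together with the species identification.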